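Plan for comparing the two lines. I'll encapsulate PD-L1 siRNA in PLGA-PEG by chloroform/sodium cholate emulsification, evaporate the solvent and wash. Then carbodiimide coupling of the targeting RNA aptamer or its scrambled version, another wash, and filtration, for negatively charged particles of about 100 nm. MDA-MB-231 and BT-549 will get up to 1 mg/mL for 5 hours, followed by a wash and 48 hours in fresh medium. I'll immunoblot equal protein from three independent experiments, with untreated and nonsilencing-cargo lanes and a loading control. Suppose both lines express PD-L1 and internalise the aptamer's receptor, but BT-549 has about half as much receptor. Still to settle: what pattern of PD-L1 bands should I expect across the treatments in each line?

PEG and a negative surface charge limit nonspecific uptake, so during a 5-hour exposure the aptamer's receptor should provide the main route in. A small fraction of the internalised siRNA escapes the endosomes and loads into RISC, which cleaves PD-L1 mRNA repeatedly. The following 48 hours allow existing protein to turn over.

Half as much receptor could reduce uptake in BT-549, but would abolish knockdown only if delivery were barely sufficient. With a generous particle dose, hours of internalisation and catalytic silencing, that is unlikely.

I therefore expect the same order in both lines. Untreated and nonsilencing lanes should have strong, similar bands. Scrambled-aptamer particles carrying PD-L1 siRNA should give an unchanged or modestly weaker band, and targeted particles should give clearly the faintest. The loading control should stay even. Knockdown in BT-549 may be similar or somewhat smaller, with any gap most visible at lower doses. Since basal PD-L1 can differ, I'll express each normalised band relative to its own line's untreated lane.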